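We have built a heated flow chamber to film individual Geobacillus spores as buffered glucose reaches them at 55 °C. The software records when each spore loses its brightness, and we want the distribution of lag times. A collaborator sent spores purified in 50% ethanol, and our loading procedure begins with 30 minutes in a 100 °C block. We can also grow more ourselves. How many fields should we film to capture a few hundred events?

Take the 100 °C step out before choosing a field count. Your collaborator's ethanol has already activated the spores. Heating them now can cut four-hour germination to 5% or less, leaving you to calculate lag times from a tiny remnant. Filming more fields will not repair that.

Confirm that the exposure was one hour at 25 °C, followed by four water washes, and load the spores directly. Reserve the hot block for stocks purified with water alone.

Few strains have been examined, so run a tube test first. Raise three separate crops for four days at 55 °C. Compare no treatment, ethanol alone, heat alone and ethanol then heat, each at 55 °C with and without 100 mM glucose. Inspect 100–150 spores by phase contrast at zero and four hours, taking dark or grey as germinated.

Then film with a single treatment that responds. To estimate the fields needed, divide the events you want by the product of spores per field and the germinated fraction.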